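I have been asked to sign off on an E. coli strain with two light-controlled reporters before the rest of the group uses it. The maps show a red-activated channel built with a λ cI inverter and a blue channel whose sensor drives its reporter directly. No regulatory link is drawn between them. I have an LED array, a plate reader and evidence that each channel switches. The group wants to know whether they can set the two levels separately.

The inverter catches my eye, because its apparently idle state is full of repressor. Without red I should have high cI and little output, and with red the reverse. cI can pull down a partner that has no intended binding site, so the maps cannot settle independence. Looking only for a drop on induction would also miss it.

My prediction, then, is that the blue reporter will be weakest without red. That rests on evidence from a single strain, so I need my own numbers.

I will cross several red intensities with several blue ones, including zero and very dim red, and read both colors. Wherever the blue reporter is expressed, I will divide its background-corrected fluorescence per OD with red by that without. Above one suggests suppression, below one suggests burden, and about one leaves cancellation possible.

I also need the red sensor without its inverter. If the dependence vanishes there, I can implicate the inverter, remembering that this construct switches backward and probably carries a lighter load. I will not sign off before that comparison.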